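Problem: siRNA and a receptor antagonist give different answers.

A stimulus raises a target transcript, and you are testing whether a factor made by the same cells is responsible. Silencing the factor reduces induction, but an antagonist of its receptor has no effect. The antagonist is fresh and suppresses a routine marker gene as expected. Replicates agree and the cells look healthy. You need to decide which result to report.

Check first whether the antagonist dose is sufficient for the target gene. Marker suppression shows that the reagent is active, but a target that saturates at much lower ligand levels can remain fully induced. You may see no partial effect even when the factor is essential.

1. Compare sensitivities. Measure target and marker across a dilution series of the recombinant factor at your usual harvest time. Continue down to the target's baseline, which may lie below 1 pg/ml.

2. Estimate the remaining signal. Convert the inhibited marker level to a ligand dose using the marker's curve. For a competitive antagonist, you can also calculate L/(1 + B/K) from ligand concentration L, antagonist concentration B and antagonist dissociation constant K. Blockade is adequate only if this falls near the bottom of the target's curve.

3. Reset the dose using the target. This is the main fix. Apply enough factor to induce the target fully and cover plausible endogenous exposure, then increase the antagonist until the target is close to uninduced levels. Confirm that this concentration is nontoxic.

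4. Repeat with six conditions. Test vehicle, stimulus and recombinant factor, each alone and with antagonist.

5. Verify the knockdown. Assay the factor's protein in both lysate and medium. Scant secretion does not exclude a role, and incomplete silencing can understate one.

If the antagonist now reduces the stimulus response, the original dose was too low. If it cannot block even the recombinant factor's induction of the target, report both results and state that the antagonist test is inconclusive because sufficient blockade was not achieved.

If it blocks that induction but spares the stimulus response, the data support independence from that receptor in your conditions. Then consider whether the factor acts inside the cell or the siRNA has off-target effects. The original disagreement alone cannot distinguish these explanations.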